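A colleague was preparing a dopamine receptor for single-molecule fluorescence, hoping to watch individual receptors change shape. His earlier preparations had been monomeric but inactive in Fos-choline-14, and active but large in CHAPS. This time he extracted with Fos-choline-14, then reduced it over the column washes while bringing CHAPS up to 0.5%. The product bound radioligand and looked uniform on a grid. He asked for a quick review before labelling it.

Hold the labelling, because CHAPS-rich washes probably restored oligomers. These can bind ligand and look uniform, yet would put several receptors in each fluorescent spot. Repeat the extraction with 0.25% Fos-choline-14 and 0.1% CHAPS, then use 0.1% of each on both columns, never letting CHAPS outweigh its partner. That little CHAPS can protect binding far below its 0.5% critical micelle concentration, since Fos-choline-14 makes the micelles. The recipe is established only for melatonin receptor MT1, so measure particle diameters and binding in the monomer peak before adding dye.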